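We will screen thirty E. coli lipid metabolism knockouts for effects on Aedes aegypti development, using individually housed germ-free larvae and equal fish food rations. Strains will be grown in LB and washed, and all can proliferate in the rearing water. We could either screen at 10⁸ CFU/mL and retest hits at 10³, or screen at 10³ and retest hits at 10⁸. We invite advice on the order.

Review. The options differ in how much is imported from the production culture. Anything that survives washing can act as an unrecorded treatment. Human UDP-glucose dehydrogenase purified from bacteria, for example, retains a bacterial inhibitor, so even the untreated enzyme is partly inhibited.

Here the import is nutrition inside digestible cells, which probably compensates for missing pathways. A screen at 10⁸ CFU/mL can miss substantial defects completely, and those mutants would never reach the retest.

I recommend the second order. Confirm reliable wild-type development at 10³ CFU/mL, then screen every strain there. Add CFU counts from water and washed larvae, so that failure to grow isn't mistaken for failure to nourish, and use 10⁸ afterward to ask whether hits are rescued.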